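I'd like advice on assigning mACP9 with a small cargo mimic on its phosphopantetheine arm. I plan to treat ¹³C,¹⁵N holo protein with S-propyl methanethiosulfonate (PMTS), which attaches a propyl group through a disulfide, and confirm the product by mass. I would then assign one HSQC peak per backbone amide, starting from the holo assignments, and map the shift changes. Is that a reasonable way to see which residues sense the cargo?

Go ahead and assign one peak per amide, using a holo spectrum at the same pH and temperature as your guide. Propyl-loaded mACP9 gives a single set of resonances.

The cargo that does cause trouble on this arm is ATSL, the diamagnetic analogue of the spin label MTSL. It doubles several amide peaks, which is why PRE work on mACP9 needs ascorbate-reduced MTSL as its reference. That doubling depends on ATSL's acetylated head group, and a disulfide alone does not cause it. Your propyl group has no such head, so the ordinary workflow applies.

1. Reserve some holo protein for comparison, and exchange the remainder into buffer without DTT or TCEP. Either would remove the cargo.
2. Add excess PMTS and follow the reaction by intact mass until the holo species has been replaced by one about 74 Da heavier.
3. Remove free reagent, put both samples into the same NMR buffer and check their pH. Small mismatches can move amide peaks enough to resemble a cargo effect.
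4. Record both ¹H-¹⁵N HSQC spectra at the same temperature and overlay them.
5. Transfer assignments for isolated peaks that have barely moved. Resolve crowded or strongly shifted ones with HNCACB and CBCA(CO)NH spectra.
6. If a shifted residue retains a weak peak exactly at its holo position, check for incomplete loading or loss of cargo, and reload if needed.
7. Calculate each perturbation as Δδ = √[(ΔδH)² + (0.14 ΔδN)²], and plot it along the sequence and on the structure.

Clusters of large changes will mark the regions that sense the cargo, through either direct contact or local rearrangement. Make the PMTS sample as planned and build a single assignment list from it.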